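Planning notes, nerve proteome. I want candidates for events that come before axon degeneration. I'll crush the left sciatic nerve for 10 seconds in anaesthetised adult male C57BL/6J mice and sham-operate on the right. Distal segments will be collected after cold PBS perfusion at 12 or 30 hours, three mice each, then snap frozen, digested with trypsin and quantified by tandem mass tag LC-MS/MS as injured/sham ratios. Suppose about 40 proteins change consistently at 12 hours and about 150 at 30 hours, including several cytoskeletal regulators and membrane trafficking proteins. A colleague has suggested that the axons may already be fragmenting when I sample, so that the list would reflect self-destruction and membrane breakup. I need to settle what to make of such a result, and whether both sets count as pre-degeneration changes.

The colleague's point turns on how long a disconnected axon stays intact. In the adult wild-type mouse sciatic nerve, distal axons pass through a latent phase of roughly 36 hours and then fragment quickly, mostly by about two days. Motor terminals fail sooner, and axons at the crush itself are damaged at once, but neither represents the distal trunk that I am collecting. Cultured neurites break up within hours, but that timetable does not apply in the animal.

For debris to dominate the ratios, a substantial share of axons would have to fragment well ahead of schedule, and nothing about this strain or a standard crush suggests that they will. Twelve hours is early in the latent phase, and 30 hours is late but still within it. The rise from 40 to 150 proteins fits a developing injury response, and changes in cytoskeletal and trafficking proteins are expected once transport is interrupted.

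I will count both sets as pre-degeneration changes, treating the 12-hour proteins as early candidates and the 30-hour proteins as candidates for events shortly before fragmentation.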